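Plant breeders understandably assume that each stained dot on a pollen slide is a viable grain. Some varieties, however, carry stained blobs, probably extruded cytoplasm, that raise the score on slide after slide, however many are photographed.

Likewise, gas detectors that map radioactive particles also register spots at air pockets, probably through electrical discharge. Repositioning the sample doesn't expose them, because they travel with it. In both cases, lookalike objects survive repetition.

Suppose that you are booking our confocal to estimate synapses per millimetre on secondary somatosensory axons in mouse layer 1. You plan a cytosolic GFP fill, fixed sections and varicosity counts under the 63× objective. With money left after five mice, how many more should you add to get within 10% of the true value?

Your count also accepts objects on looks, so replication will only tighten a biased estimate. Non-synaptic swellings are your blobs and air pockets, and may make up a third of the tally. Synapses between swellings are missed as well, and the errors needn't cancel.

Experience differs between laboratories, so we offer no standard correction. Before adding mice, spend the money checking your own preparation. Image labelled vessels with the axons, then book volume electron microscopy spanning at least 40–50 µm each way. Multiply raw density by the proportion of swellings with synapses, and divide by the proportion of sites detected optically. If that is unaffordable, report varicosity density with stated bounds for both errors.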